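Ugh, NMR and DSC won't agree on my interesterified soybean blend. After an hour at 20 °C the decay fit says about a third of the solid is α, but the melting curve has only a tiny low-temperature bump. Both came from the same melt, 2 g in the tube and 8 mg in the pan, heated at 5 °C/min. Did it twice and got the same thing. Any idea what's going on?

Either the DSC is understating α or the fit is overstating it, and both can happen together. Getting the same result twice doesn't rule out any of these causes:

1. The α converts during heating. At 5 °C/min it has minutes to reorganise, and the heat released cancels much of its melting peak. Repeat the hold with fresh 3 to 5 mg pans and scan directly from 20 °C at 5, 20 and 40 °C/min, allowing for the start-up transient. If the bump takes a growing share of the total enthalpy, use the fastest scan as a lower estimate of α. An exothermic dip just after it is another giveaway.
2. The fit is counting some β′ as α. Suspect this first if you use one function per phase, since the α Gaussian can absorb whatever a single damped sinc misses. Fit a tube tempered for a day or two, warm enough to remove α while leaving plenty of solid, then remeasured at 20 °C. If it still gives substantial α, add a CPMG echo train and fit distributions: Gaussians restricted to 11 to 13 µs for α, damped sincs plus 17 to 45 µs exponentials for β/β′, and slower exponentials for semisolid and liquid. These are cocoa butter ranges, so check them on samples of your blend in known forms.
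3. The tube and pan really contain different things. The pan cools quickly and sheds its heat of crystallisation, while 2 g lags and warms itself, so they have different histories. Log the temperature in a dummy tube and program that curve into the DSC, melting both at 80 °C for 15 minutes beforehand.

Start by looking at your fitted α time constant. With exp[−½(t/T)²], a T of 8 to 10 µs suggests misassigned β′. Then try the heating rates, which take an afternoon. Meanwhile, record decays from one tube every few minutes for several hours. Real α should generally decline as β′ grows, whereas a share that stays near a third points to the fit.

If it's still unresolved, run X-ray diffraction after the same hour at 20 °C. A single line near 4.15 Å indicates α, while β′ gives lines near 4.2 and 3.8 Å. Until then, report total solids from the NMR and treat the α fraction as provisional.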